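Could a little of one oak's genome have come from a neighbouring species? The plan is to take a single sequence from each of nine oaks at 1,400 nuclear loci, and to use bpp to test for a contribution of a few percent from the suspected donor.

Gene trees vary through both ancestral sorting and introgression. A Bayes factor weighs these as P(data | model with event) / P(data | model without it). Both terms depend on the species sampled and the other events assumed, so one ratio answers for one setup. For a weak event in Drosophila coding data, changing the setup reverses decisive verdicts; oaks cannot be presumed exempt.

Therefore fit three, about five and all nine oaks, the larger sets with and without other major events. Claim introgression only if support holds throughout, and call conflicting verdicts unresolved.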